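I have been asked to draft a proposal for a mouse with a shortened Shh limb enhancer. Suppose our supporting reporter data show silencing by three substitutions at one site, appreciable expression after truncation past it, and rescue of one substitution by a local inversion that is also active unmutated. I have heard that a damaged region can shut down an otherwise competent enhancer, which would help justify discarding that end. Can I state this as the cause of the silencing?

I can offer it only as the most likely cause. Given those data, I can say outright that substitutions silence a reporter that tolerates losing the region, and that the rescued substitution's effect depends on local arrangement.

The same pattern could arise if the site binds an activator that restrains a neighboring repressor. Truncation would remove both sites, and inversion could move the repressor out of position. I should therefore budget for mutations in the neighbors, each alone and paired with a substitution, where stronger or restored expression would suggest repression. I also want a second inversion with different breakpoints.

Neither explanation would make that end safe to discard. At the native locus, a truncated enhancer can keep a nearby reporter near normal while Shh loses roughly nine tenths of its hindlimb expression and almost all in forelimbs. Our mouse must test the region's importance through measurements of Shh itself in both.

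I will write, "The substitutions probably cause the altered region to disable the remaining enhancer," and propose the endogenous truncation as a test of long-range function.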